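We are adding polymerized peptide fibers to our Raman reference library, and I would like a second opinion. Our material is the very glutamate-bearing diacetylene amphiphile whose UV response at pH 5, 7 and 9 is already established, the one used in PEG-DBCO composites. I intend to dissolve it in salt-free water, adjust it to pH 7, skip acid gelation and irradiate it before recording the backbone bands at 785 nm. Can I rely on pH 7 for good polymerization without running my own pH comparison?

Yes. That peptide polymerizes strongly under UV in water at pH 7. The reaction is clearly weaker at pH 5 and minimal at pH 9, so you have already picked the best of the three. Acidifying to get a gel would give you less of the polymer whose spectrum you want. Dissolving it in salt-free water without a gelation step is also workable.

Set the pH after the peptide has fully dissolved, because the peptide and any base used to dissolve it will shift the reading. Bring anything else you add to pH 7 as well. Load the solution into its measuring cell before irradiation, since it reportedly becomes awkward to pipette afterwards. Record an unirradiated spectrum, apply the UV, and collect the reference at low laser power to avoid heating the fibers. File the concentration, pH and exposure with the spectrum.

A side-by-side absorbance comparison is for a different sequence or added salt, and you have neither. Go ahead at pH 7 and record your references.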